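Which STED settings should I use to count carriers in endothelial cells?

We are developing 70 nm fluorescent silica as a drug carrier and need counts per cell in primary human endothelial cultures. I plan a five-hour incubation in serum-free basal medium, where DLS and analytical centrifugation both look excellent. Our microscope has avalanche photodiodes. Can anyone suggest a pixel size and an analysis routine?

Change your incubation medium before worrying about settings. Silica that passes both of those tests can still form micrometre-sized clumps on cells when serum is absent, and washing won't reliably remove them. Your photodiodes then saturate, turning down the excitation makes individual particles disappear, and watershed finds nowhere to cut. You could end up with no usable counts.

Dilute your stock just before use into complete medium with 10% fetal bovine serum. Try 29 µg/mL, which is about 9 × 10¹⁰ particles/mL at your size. Incubate, wash twice, fix, and look at one coverslip before preparing the rest. That image is your dispersion test. You want separate spots, so lower the dose if you see big surface patches. Check membrane integrity by LDH release too. The recipe comes from lung epithelial cells, and your cells or coating may behave differently.

Then use 30 nm pixels and 130 nm steps, followed by deconvolution, Otsu thresholding and watershed. Count objects fully inside the membrane outline, and state that uptake was measured with serum.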